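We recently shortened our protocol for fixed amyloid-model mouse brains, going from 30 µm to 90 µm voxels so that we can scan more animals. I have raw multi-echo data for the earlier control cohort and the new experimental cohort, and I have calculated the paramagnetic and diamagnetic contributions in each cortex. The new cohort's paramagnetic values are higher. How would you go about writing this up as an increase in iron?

Match resolution first by cropping your controls' k-space to 90 µm, preserving the field of view. Rerun unwrapping, background removal, each echo's inversion and DECOMPOSE-QSM, keeping kernels the same physical size, and compare the cohorts again. Simply resizing maps omits reconstruction bias.

In such cortex, larger voxels don't cancel both components away. They inflate the paramagnetic mean and reduce diamagnetic magnitude, so your protocol change could explain the apparent iron. This trend has had little testing, so gauge its size from your controls at both resolutions before claiming anything.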